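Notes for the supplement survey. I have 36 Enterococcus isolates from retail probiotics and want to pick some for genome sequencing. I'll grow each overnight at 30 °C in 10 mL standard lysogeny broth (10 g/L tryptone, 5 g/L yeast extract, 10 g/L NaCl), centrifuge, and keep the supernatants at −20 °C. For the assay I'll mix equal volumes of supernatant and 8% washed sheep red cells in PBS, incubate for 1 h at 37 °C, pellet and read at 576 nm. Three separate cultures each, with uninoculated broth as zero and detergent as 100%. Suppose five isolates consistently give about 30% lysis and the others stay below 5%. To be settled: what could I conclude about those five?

The uninoculated blank accounts for the broth's colour and salt, but it cannot cancel changes caused by growth. Acid is the obvious candidate, since enterococci ferment sugar to lactate. Substantial lysis within an hour would require the final mixture to reach roughly pH 5 or below. Standard lysogeny broth has no added sugar and little fermentable carbohydrate, so the supernatants should remain at roughly pH 6 to 7, and the PBS and red cells add buffering. The other 31 isolates, which share the same basic fermentative metabolism, also cause almost no lysis. Acid is therefore an unlikely explanation, as a pH strip could confirm.

The comparison between isolates has a separate limitation. Sheep cells are relatively insensitive to enterococcal cytolysin, and its production in ordinary broth can be poor. This could hide producers among the low readings, but it would not create a reproducible 30% signal. It does make it unsafe to assume that cytolysin is the agent in the positives.

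The supported conclusion is that these five isolates release something haemolytic to sheep red cells under the tested conditions, with activity that survives freezing. They are sensible priorities for sequencing, ideally alongside a few low-reading isolates for comparison. The assay does not identify the substance or establish that the supplements are harmful, and it does not show that the remaining isolates lack haemolysin genes.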